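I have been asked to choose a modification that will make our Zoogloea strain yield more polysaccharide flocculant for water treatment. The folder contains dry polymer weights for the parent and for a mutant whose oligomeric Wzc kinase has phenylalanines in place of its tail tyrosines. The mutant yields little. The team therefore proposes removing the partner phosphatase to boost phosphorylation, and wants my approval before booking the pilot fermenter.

I should hold the booking until I have compared three intact-tail strains with the parent: a catalytically dead Walker A mutant, the phosphatase deletion and their combination. Phenylalanine can break the same hydroxyl contact between subunits that phosphorylation breaks, so our poor producer might already be showing what extra phosphorylation does.

If the dead kinase yields more and the deletion less, I will recommend kinase inactivation instead. The opposite pattern supports the team. I will check abundance and phosphotyrosine by blot, and expect the combination to follow the dead kinase if the phosphatase acts through it.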